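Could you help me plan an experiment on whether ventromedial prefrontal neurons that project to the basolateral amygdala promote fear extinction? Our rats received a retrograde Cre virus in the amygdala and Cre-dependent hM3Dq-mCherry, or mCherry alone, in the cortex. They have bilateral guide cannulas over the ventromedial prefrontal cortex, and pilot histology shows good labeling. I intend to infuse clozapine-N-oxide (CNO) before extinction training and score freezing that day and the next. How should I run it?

Run it as the activation experiment you intended. The design that needs extra caution is one that delivers CNO to axon terminals. At ventromedial prefrontal terminals in the rat amygdala, hM3Dq can reduce evoked transmission by about a third. That evidence is thin and results differ between labs, so anyone infusing there should first record evoked currents in slices, before and during CNO. Your cannulas are over the cortex, however, and deliver the drug to cell bodies, where hM3Dq is excitatory. The standard plan applies.

1. Allow about six weeks for expression, and accustom the rats to handling and mock infusions.
2. Confirm that the receptor works in a few animals. Record from labeled cortical neurons in slices and look for depolarization or increased firing in CNO.
3. Randomly assign rats within each virus group to CNO or vehicle. The four resulting groups separate receptor activation from effects of the drug or expression alone.
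4. Infuse at a fixed interval before extinction training, keeping the dose, rate and volume constant. Use a small volume to limit spread into neighboring cortex.
5. Score freezing blind to group during training and during the drug-free test the next day.
6. Measure locomotion under the same treatment, because a rat that moves more can appear less afraid.
7. Verify expression and cannula placement, using exclusion rules written in advance.
8. Test the interaction between virus and drug. You want to know whether the difference between CNO and vehicle in hM3Dq rats departs from that difference in mCherry rats.

Describe any effect as a consequence of activating prefrontal neurons that project to the amygdala. Those neurons may also send collaterals elsewhere, so the conclusion concerns the cell population, which is what you asked about.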